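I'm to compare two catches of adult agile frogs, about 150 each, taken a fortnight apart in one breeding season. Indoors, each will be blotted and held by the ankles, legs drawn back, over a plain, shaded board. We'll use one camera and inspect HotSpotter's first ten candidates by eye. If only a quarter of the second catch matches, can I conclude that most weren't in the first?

Growth shouldn't disguise anyone, since these are adults only two weeks older. I do notice that we're imaging pigment on an uneven surface in air, where shadows can hide marks or masquerade as them. In dry frogs, that sometimes nudges the true match out of first place, and holding them underwater largely prevents it.

To overturn my conclusion, however, many true matches would have to fall below where we stop looking. We inspect ten, and under these conditions dry, restrained photographs put roughly nine in ten true matches or more within that list. Misses on that scale would lift a quarter to about 28%, nowhere near half.

I could therefore conclude that most of the second catch were different frogs. We'll photograph them dry, as planned.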